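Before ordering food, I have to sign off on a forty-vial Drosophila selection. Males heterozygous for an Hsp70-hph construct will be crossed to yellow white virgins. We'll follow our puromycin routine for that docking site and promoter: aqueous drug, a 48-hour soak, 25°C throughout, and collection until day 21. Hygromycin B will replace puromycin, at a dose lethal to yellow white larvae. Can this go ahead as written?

Escapers are the obvious concern, but the dose is already one that kills our non-carriers.

I'm less comfortable carrying over a routine that lives off promoter leak while changing the protein that the leak has to supply. Different enzymes facing different poisons needn't be effective at the same level, so a supply that's ample for one is probably too meagre for some others.

Our puromycin success thus shows only that uninduced Hsp70 meets that marker's needs. With hygromycin, forty vials could yield hardly any carriers, and I'd be tempted to blame the construct. It's a known quirk that hph can fail without heat at a site where G418, puromycin and blasticidin selection all work.

I won't sign yet. I'm adding four immersions at 37°C, 30 minutes each, beginning 24 hours after the parents go in and continuing on days 3, 5 and 7. Since the size of the benefit may differ between lines, we'll first try vehicle and a range of doses on both the cross and yellow white, shocked and unshocked, in sets of four vials. We'll scale up at the lowest dose that leaves no non-carriers and gives the cross close to 50% of its heat-matched vehicle count.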